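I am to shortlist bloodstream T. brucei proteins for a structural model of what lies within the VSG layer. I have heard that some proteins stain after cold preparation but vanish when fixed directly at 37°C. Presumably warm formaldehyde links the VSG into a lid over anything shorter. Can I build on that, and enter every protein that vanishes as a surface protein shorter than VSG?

The lid is the likely explanation, but it is unproven. Formaldehyde could damage an exposed epitope, or chilling, spinning and resuspension could uncover one, so disappearance can't give me a protein's height. What I can rely on is the procedure: GPI-PLC and ISG-70 stain after it whatever the cause, whereas warm fixation loses them even with Triton. I'll chill, pellet, resuspend and fix at 0°C, using ISG-70 as my control because VSG and tubulin stain regardless. Candidates needing cold preparation but no detergent will go on to non-penetrating surface labelling, with their heights left unassigned.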